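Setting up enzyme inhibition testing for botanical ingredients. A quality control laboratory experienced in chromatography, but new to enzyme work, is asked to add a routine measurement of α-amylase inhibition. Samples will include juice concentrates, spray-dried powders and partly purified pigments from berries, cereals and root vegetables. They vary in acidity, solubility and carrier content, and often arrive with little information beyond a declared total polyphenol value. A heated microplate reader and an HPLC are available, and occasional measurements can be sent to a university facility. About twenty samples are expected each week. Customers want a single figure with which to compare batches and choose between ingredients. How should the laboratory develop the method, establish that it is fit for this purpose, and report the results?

I would use a kinetic plate assay with the chromogenic substrate CNP-G3 and report acarbose equivalents per gram. Reading rates removes most pigment background and avoids the sugar interference that affects DNS assays.

Start with porcine pancreatic amylase and 2 mM substrate in 50 mM MOPS, pH 6.9, containing 50 mM NaCl and 1 mM calcium chloride. Preincubate enzyme and sample for ten minutes at 37 °C, then read at 405 nm for ten minutes, choosing an enzyme level that gives linear slopes. Centrifuge samples and check well pH, since acidity mimics inhibition. Run six dilutions in duplicate, with enzyme-free blanks, solvent controls, an acarbose curve and a reference extract on every plate.

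Validate each sample type for extraction repeatability, precision across days and analysts (aim for a CV below 15%) and acarbose spike recovery. Check optical interference by spiking in the coloured product, and test carriers, since maltodextrin competes with the substrate. Black carrot pigment preparations can inflate the apparent rate at 405 nm and hide modest inhibition despite enzyme-free blanks. This may not hold for your materials, so check pigmented sample types that read inactive or faster than the control by measuring product release by HPLC. Confirm the ranking of about ten ingredients using starch digestion with HPLC sugar analysis, sending disagreements for university calorimetry.

Report mg acarbose equivalents per gram as supplied, calculated from the IC50 ratio, with its uncertainty and assay conditions. Give weak samples a "less than" value, once masking is excluded for that sample type. Avoid normalising to declared polyphenols, and state that the figure does not predict effects in people.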